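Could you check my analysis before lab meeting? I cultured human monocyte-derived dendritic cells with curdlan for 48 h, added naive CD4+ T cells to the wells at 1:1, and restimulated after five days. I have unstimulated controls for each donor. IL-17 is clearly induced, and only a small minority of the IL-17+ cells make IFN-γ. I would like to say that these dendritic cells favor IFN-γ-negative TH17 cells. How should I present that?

Your interpretation fits the experiment. The phenotype in this assay can mislead when T cells go in just a few hours after curdlan, before the dendritic cells can activate TGF-β, because IFN-γ co-production is then inflated. Yours had 48 h beforehand, which allows for that delay. You can use the ordinary analysis on the data you have.

1. Gate live, single CD4+ cells, and set the cytokine boundaries with your staining controls.
2. Plot total IL-17+ frequency for each donor beside its unstimulated control.
3. Divide the IL-17+ IFN-γ+ count by the whole IL-17+ count, and show this in a second panel. Flag control wells with too few IL-17+ events to give a reliable fraction.
4. Average replicate wells within donors, and make paired comparisons with the donor as the unit.

Your slide can read, "Monocyte-derived dendritic cells primed with curdlan for 48 h induced predominantly IFN-γ-negative TH17 cells." Keep the claim to this culture system, since staining does not tell you whether the cells would be harmless in tissue.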